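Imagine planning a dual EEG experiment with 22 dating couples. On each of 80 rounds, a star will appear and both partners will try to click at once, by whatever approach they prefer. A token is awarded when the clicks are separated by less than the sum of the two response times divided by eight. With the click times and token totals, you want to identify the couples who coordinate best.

**Would clicks at 0.26 and 0.31 s earn a token? What about 2.0 and 2.4 s?**

Both would. The first gap is 50 ms against a limit of about 71 ms, and the second is 400 ms against 550 ms. Pure speed often wins and delay relaxes the limit, so equal totals needn't mean equal coordination.

**What should you find out before the main experiment?**

Learn how many couples race and how often it pays, using pilot response time (RT) distributions, raw gaps and tokens. Expect racing to be common and to win somewhat more than half its rounds, but verify this, because labs' findings differ.

**How should that determine your scoring?**

If racing is scarce or unrewarding, leave the rule alone. If it thrives and you want deliberate timing, try requiring |RT1 − RT2| < (A1 + A2)/8. Working in seconds, use A = (exp(RT) − 1)/2.5 below 1.6 s and A = RT otherwise. Tell couples only that quick clicks make the task harder. This version has been used with men in dual fMRI and has no established benefit, so pilot it with your EEG couples before adopting it.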